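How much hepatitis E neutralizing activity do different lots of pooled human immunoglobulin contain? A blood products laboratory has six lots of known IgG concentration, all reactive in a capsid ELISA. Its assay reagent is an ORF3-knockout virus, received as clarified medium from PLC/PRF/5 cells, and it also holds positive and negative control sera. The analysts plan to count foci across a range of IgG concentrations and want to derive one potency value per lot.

A specialist would notice the producer line. PLC/PRF/5 cells release abundant membrane-covered virus even without ORF3, so the knockout does not ensure that IgG can reach the capsid.

Let a well receive M covered and N naked infectious units. If a fraction s(c) of naked virus survives IgG concentration c, the expected focus count is

F(c) = M + N × s(c).

Potency is the concentration at which s(c) = 1/2. The measured ratio F(c)/F(0) tracks s(c) only when M is negligible. Here M dominates, so strong and weak lots alike give nearly flat curves. More IgG cannot reduce M, and pelleting merely collects the covered particles. The procedure follows from what the equation requires.

First, eliminate M. Add one part 10% (w/v) aqueous sodium deoxycholate to nine parts stock and incubate for 2 hours at 37°C, carrying a mock-treated portion alongside.

Second, ensure that only antibody lowers F. Recover the virus above a 50 kDa polyethersulfone ultrafilter at about 3,300 × g for 10 minutes. Process virus-free medium likewise, and add buffer exchanges if it injures the readout cells.

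Third, fix N by titrating foci after treatment, since genome copies do not count infectious units.

Fourth, check that M is gone. Run both control sera against both portions, expecting graded neutralization only with positive serum and treated virus. Foci scattered across all its dilutions suggest remaining membrane. Also look for a denser viral RNA peak after treatment, using 10–60% iodixanol at 255,000 × g for 4 hours at 4°C. These checks matter because the evidence extends only to one strain and a few animal sera.

Finally, pilot about 100 focus-forming units with fourfold IgG dilutions for 1 hour at 37°C, plate the mixtures, and interpolate the concentration that halves F. This value measures anti-capsid potency, without establishing protection against enveloped virus in blood.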